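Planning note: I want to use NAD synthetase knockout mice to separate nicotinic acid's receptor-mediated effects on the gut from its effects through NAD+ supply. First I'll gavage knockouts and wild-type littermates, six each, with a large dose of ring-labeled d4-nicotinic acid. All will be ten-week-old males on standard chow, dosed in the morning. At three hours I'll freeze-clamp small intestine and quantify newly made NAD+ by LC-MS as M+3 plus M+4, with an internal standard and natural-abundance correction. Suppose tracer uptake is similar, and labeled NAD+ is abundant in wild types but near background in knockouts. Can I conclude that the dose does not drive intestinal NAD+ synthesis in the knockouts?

That result would show that the ring of nicotinic acid does not appreciably reach intestinal NAD+ in the knockouts by three hours. Similar uptake excludes a delivery failure, freeze-clamping limits degradation, and the wild types show that the timing works. Redox cycling can remove the deuterium at ring position four, but summing M+3 and M+4 covers that. Accumulated NaAD, only one mass unit heavier than NAD+, could add spurious signal but could not explain its absence.

Your conclusion is broader, though, and a large dose does more than supply label. The knockouts can still attach phosphoribose to nicotinic acid, so you should expect NaMN, NaAD and nicotinic acid riboside to build up behind the block. These carry the ribose-containing framework needed for NAD+, while your deuterium marks only the ring, which can be swapped out.

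CD38 and its relative BST1 catalyse such base exchange. As I recall, BST1 is abundant in small intestine and can interconvert the nicotinic acid and nicotinamide ribosides. Replacing the labeled ring with endogenous nicotinamide would give unlabeled nicotinamide riboside, which becomes NAD+ through NRK and NMNAT without NAD synthetase. The dose would then have driven synthesis of entirely M+0 NAD+, producing exactly the result you describe. I cannot say how large that flux would be, but precursor accumulation in the knockout favors it. Receptor signaling could also alter nicotinamide salvage, which would be equally invisible.

So you cannot draw that conclusion yet, and there is a real risk of crediting the receptor with effects that still run through NAD+ supply. Add vehicle-gavaged mice of both genotypes and compare absolute total NAD+, including M+0. Because an unchanged pool can hide faster turnover, also give all groups a small dose of distinguishably labeled nicotinamide. Treat the knockout as separating the two mechanisms only if nicotinic acid increases neither the pool nor synthesis from nicotinamide, allowing for precursor enrichment.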